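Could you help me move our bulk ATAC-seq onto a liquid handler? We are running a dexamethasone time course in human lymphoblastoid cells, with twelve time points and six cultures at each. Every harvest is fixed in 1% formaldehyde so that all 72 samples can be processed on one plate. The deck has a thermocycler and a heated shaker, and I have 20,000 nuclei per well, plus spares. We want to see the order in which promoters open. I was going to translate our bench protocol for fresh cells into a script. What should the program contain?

The most important edit is to program tagmentation at 55 °C. Your bench protocol presumably uses 37 °C, which suits native nuclei because extra heat lowers their transcription start site (TSS) enrichment. Fixation reverses that response, so expect about 1.5 times the enrichment at 55 °C. Promoters benefit, and CTCF sites may too, while enhancer coverage slips slightly and mitochondrial reads increase.

Build the run as follows.

1. Load each well with 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA.
2. Dispense 10 µL 2× Omni or Nextera buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5 as a master mix. Do not substitute THS buffer, which changes the profiles.
3. Seal the plate and hold it in the thermocycler at 55 °C for 30 minutes, without shaking.
4. Add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K.
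5. Reseal and shake at 1,000 rpm and 65 °C for 15 hours to reverse the crosslinks.
6. Purify the DNA, then amplify and index it as usual.

Support for this setting is still narrow, so first put your spares through the script at both temperatures. Compare TSS enrichment, which is peak aggregate coverage near TSSs divided by coverage 2 kb away, together with the mitochondrial fraction and the fraction of nuclear reads in a pooled peak set. The last of these can stay flat while promoter signal improves. Inspect the promoters you care about as well.

For minimum depth, divide the nuclear reads you need by one minus the mitochondrial fraction. If half the reads are mitochondrial, order at least double.

Finally, lock one temperature for all 72 wells and any repeats. Temperature shifts apparent motif accessibility, so a change could be mistaken for a drug response.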